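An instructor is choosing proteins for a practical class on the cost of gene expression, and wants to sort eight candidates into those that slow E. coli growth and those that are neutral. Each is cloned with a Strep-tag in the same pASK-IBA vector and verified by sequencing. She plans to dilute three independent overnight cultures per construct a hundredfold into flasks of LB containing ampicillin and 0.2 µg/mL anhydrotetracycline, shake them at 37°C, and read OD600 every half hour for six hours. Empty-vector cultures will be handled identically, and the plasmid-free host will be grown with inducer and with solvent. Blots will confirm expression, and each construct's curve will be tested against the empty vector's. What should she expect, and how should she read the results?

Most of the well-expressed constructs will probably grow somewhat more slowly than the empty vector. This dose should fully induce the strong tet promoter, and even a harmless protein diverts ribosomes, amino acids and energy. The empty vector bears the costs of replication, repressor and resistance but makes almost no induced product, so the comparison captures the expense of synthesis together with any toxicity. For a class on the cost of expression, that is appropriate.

A matching curve is harder to interpret. Could a construct and its control agree because both are being slowed? She could not tell, as she has no uninduced empty-vector culture. Theory gives little reason to expect trouble, and this behaviour had to be discovered by growing the strains. With these plasmids, adding anhydrotetracycline at inoculation can inhibit growth even without an insert, while cells lacking the plasmid grow normally. The effect does not reliably cancel between flasks, so harmful proteins can look neutral.

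She should postpone induction until about OD600 0.5, where the empty vector tends to be unaffected, and divide every culture into induced and solvent-only flasks. That timing has only narrow support, so she should first confirm that it leaves her own empty-vector strain growing equally well in both flasks. She can then class a protein as slowing growth if induction consistently costs its culture more doublings than it costs the empty vector. No extra loss, with a clear band, means neutral within the sensitivity of this shorter assay.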